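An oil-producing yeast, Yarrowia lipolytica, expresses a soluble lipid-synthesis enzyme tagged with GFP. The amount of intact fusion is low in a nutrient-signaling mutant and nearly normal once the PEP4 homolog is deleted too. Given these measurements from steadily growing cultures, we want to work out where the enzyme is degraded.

Let s be the synthesis rate. Assign first-order constants d to vacuolar delivery, k to degradation elsewhere, h to vacuolar digestion and μ to growth. At steady state, the cytoplasmic pool is C = s / (d + k + μ), and the intact vacuolar pool is V = dC / (h + μ).

A blot measures C + V. Deleting PEP4 lowers h, raising V if delivery occurs. It might also lower k by disturbing nutrient signaling, an untested possibility that could restore the total even when d is zero. The total therefore cannot identify the route, and three further measurements follow.

1. Lowering h increases only V. Separate the pools by imaging with a vacuolar stain, and see which one grows.
2. Digestion leaves resistant GFP behind. If delivery explains depletion, the Pep4-containing mutant should have fluorescent vacuoles and an elevated free GFP / (free GFP + intact fusion), which falls upon deletion.
3. Lowering k may involve lost phosphorylation. Compare gel migration with and without phosphatase.

Increased V with Pep4-dependent GFP release supports vacuolar degradation. Increased C alone leaves the site unknown.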